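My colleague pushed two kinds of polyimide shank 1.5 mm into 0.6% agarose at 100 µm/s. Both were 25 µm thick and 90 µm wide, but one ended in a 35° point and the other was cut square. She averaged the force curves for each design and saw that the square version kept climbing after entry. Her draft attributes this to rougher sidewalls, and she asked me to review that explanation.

The averaged curves cannot establish that explanation. A thin point usually cuts a straight crack at almost steady force over this distance. A square end tends to create cones and compress gel ahead, which can steepen the slope by tens of times or more without any change in roughness.

I recommend filming repeat insertions with DiI at 2 mg/mL in ethanol, which enters cracks after a lag of seconds. She should also compare tip depth with stage travel, because penetration falls well short when cones form.

Before averaging, she should divide each trial's post-puncture slope by its pre-puncture slope. Ratios below about 0.3 suggest straight cracks. Higher ones could reflect cones or friction, so the films must decide the grouping.

Her sidewall idea still deserves a test, since friction can multiply force severalfold. Substantial withdrawal force would suggest drag or adhesion. If she tries a lubricant, she should film that condition too, as cracking might change.

Other laboratories have mixed results, so she should verify the pattern in her gel before rewriting.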